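When no drug crosses the skin in a hydrogel microneedle test, it is tempting to call the drug impermeable. Yet a loosely weighted array can lift out under its liquid reservoir, losing the skin water that it needs to swell. Any process sustained by contact can halt when liquid disturbs that contact.

**Exercise**

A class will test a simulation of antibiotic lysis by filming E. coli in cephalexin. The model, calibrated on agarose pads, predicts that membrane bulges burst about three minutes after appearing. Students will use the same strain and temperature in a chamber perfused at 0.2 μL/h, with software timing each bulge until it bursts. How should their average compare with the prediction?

**Solution**

The test adds a current around something loosely connected, and a broken connection can silently change what is being timed. Read the bulge as the needle array and the cell as the skin. An attached bulge enlarges toward rupture, whereas one freed by flow stops growing and persists. Expect a longer average, which could lead the class to reject a sound model.

Gentle perfusion does lengthen lifetimes, though how much of the delay comes from detachment is unsettled. Unlike needles, bulges cannot be clamped in place. Students should image every two seconds, score detachment separately, and report its frequency alongside lifetimes with and without detached bulges. Any treatment used to test the model further must be compared with a flow-only run, matched for chamber, rate, drug and medium switch, in place of the pad value.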